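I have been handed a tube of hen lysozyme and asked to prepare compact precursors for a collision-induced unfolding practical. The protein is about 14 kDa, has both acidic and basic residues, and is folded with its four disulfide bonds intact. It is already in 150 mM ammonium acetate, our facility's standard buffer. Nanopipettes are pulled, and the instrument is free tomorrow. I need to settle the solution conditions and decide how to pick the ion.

Does the buffer need changing? It would if this were a disordered chain held compact by attraction between oppositely charged regions. Dissolved ions, even ammonium and acetate, screen that attraction, so such a chain opens and gives extended ions of higher charge. In that case I would drop to about 20 mM and leave out NaCl.

But this lysozyme is folded and its disulfides are intact. Its shape is maintained by a packed core, hydrogen bonds and covalent links. Having both kinds of charged residue does not make it a loose chain that ordinary buffer can open. I have no reason to do another exchange, so I will keep the 150 mM ammonium acetate.

Tomorrow I will use one emitter size and gentle source settings, so that the ions do not unfold before I want them to. I will record mobility for each charge state and choose an intense, low-charge ion with a narrow, compact distribution. Then I will isolate it, raise the collision voltage in even steps, record mobility at each step and repeat with fresh emitters.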